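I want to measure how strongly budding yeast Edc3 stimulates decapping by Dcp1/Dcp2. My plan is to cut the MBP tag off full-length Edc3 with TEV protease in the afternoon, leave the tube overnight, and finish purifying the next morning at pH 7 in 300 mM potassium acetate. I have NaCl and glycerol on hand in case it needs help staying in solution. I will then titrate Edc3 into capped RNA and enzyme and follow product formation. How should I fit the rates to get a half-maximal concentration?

Fit rate = basal rate + maximum increase × [Edc3]/(K + [Edc3]), provided Edc3 is in good excess over enzyme. But K will mislead you if much of the Edc3 you count never reaches the reaction in soluble form, so fix the preparation first.

Yeast Edc3 condenses in your buffer even below 1 µM. Its condensates resist NaCl and glycerol, although that is a screening result and some dose might work. Arginine dissolves them, and it takes less after one hour than after 24, so your overnight wait makes recovery harder.

1. Cleave a small portion in the morning and watch for condensates under a microscope.
2. About an hour after they appear, give aliquots buffer alone, NaCl, glycerol or a series of arginine concentrations. Match pH and protein concentration throughout. The hour is something to aim for, with no known cutoff behind it.
3. Repeat with aliquots left untreated for 24 hours, to learn what a delay costs.
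4. Image each sample, spin it, and run the supernatant on a gel.
5. Test each supernatant for stimulation of decapping, since a clear tube need not contain active protein.
6. Run never-condensed Edc3, such as fusion that has stayed soluble, with the same additives. Include enzyme without Edc3 too. These controls separate inhibition of the assay from failed recovery.

If salt or glycerol returns active protein, use it. If only arginine does, take the lowest concentration that works. You could cleave in arginine and keep it present, or pellet fresh condensates and redissolve them in it. Neither route is proven, so verify cleavage, yield and activity on a small scale.

Then process the batch, dissolving any condensates that same day. Fit against the measured soluble Edc3 concentration, with the additive held constant across the titration.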